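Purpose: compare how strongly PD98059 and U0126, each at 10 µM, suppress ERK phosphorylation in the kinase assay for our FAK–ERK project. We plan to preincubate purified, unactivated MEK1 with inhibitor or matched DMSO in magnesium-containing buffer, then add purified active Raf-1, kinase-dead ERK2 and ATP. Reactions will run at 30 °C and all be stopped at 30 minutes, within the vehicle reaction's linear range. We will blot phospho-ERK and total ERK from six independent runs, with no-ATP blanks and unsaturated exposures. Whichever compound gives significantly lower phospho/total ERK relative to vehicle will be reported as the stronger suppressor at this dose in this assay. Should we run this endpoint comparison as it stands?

The first thing to settle is whether your reaction order gives both compounds a chance to act. PD98059 works mainly by binding unactivated MEK1 and hindering its activation by Raf, so it would look misleadingly weak against preactivated enzyme. You preincubate with unactivated MEK1 and add Raf-1 afterward, which accommodates that mechanism as well as inhibition by U0126. Neither compound competes directly with ATP, so adding ATP should not simply displace one of them.

The other components could have effects of their own. DMSO can alter kinase activity, but it is matched. Magnesium supports nucleotide binding and can influence the inhibitor pocket, but it is common to all reactions and part of the conditions you are reporting. ERK2 could ordinarily phosphorylate itself or feed back on MEK1 and Raf-1, but your kinase-dead substrate removes those routes. Raf-1 does not directly phosphorylate ERK's activation loop, and the no-ATP blanks will expose any pre-existing phosphorylation or antibody binding to unphosphorylated ERK.

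As for the compounds themselves, PD98059 has limited aqueous solubility, but 10 µM is within its working range. Their effects on mitochondria, redox balance or other cellular pathways have no route to your readout in a purified system, and any color or fluorescence is separated from ERK on the gel.

That leaves the single endpoint. Because MEK1 is being activated while it phosphorylates ERK, inhibited reactions need not follow the vehicle's time course. This would matter if you were extracting inhibition constants, but you are comparing phospho-ERK accumulated by 30 minutes. Staying within the vehicle's linear range and using unsaturated exposures guards against a plateau hiding the difference. Both compounds might reduce the signal to background, in which case your rule would correctly name no winner at this dose.

With six independent runs and a claim restricted to 10 µM in this assay, your design measures what you intend to report. Run the comparison as it stands.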